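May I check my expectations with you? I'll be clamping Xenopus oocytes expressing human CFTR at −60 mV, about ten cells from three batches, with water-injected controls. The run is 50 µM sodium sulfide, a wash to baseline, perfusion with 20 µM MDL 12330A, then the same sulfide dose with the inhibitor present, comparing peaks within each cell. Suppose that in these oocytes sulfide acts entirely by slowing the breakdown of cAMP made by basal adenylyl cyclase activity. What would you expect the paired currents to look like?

Let's picture cAMP as a pool, filled by basal cyclase and drained by phosphodiesterase. Sulfide narrows the drain, so cAMP rises, PKA activates CFTR, and we see inward current at −60 mV in ordinary Ringer. If MDL 12330A stops the filling, the existing cAMP decays during pretreatment, and slowing its breakdown can no longer raise it.

Could the first exposure shrink the second response by itself? It would have to remove most of the response to mimic strong inhibition. A brief, modest cAMP rise followed by a wash to baseline should be largely repeatable, so that is unlikely. A few cells given two sulfide pulses with vehicle between would measure any decline and cover the solvent too.

What else do our reagents do? Sodium sulfide is alkaline and volatile, but 50 µM barely shifts buffered Ringer, and making each dose fresh keeps the pair matched. MDL can also inhibit phosphodiesterases and some channels. However, phosphodiesterase inhibition cannot build up cAMP without synthesis, and channel block would only reduce the current further.

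So we expect a clear, reversible inward current with the first dose, then a steady or slightly smaller holding current in MDL, and a much smaller or absent response to the second dose. Any remaining peak would most likely reflect incomplete cyclase inhibition at 20 µM. Water-injected oocytes should show little response either time. The response is lost even though sulfide never acts on the cyclase, because it depends on the cAMP that the cyclase supplies.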